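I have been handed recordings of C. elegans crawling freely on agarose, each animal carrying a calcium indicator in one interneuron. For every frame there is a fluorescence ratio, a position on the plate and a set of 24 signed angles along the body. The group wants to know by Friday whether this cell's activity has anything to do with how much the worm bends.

I should split each posture into undulation and turning, then average the two amplitudes separately around calcium peaks. Simply adding up absolute angles mixes them, and because one tends to grow as the other shrinks, a real shift could leave that sum flat. Signed averages and phase tests could miss it too, if it favors no side or phase.

I'll run principal component analysis on pooled wild-type postures, including both travel and turns. The first two components, or eigenworms, are e₁ and e₂. For each angle vector θ, undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂, and turning is everything left, r = θ − u. Their amplitudes are U = Σ|uᵢ| and T = Σ|rᵢ|. I need to see travelling waves in u, and T rising on curved paths.

Using forward movement only, I'll compare one to two seconds on either side of each peak, even if whole-recording correlations are negligible. Any effect must hold across animals, beat time-shifted traces and be absent with a calcium-insensitive fluorophore. Both modes may prove flat, but I have to look first.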